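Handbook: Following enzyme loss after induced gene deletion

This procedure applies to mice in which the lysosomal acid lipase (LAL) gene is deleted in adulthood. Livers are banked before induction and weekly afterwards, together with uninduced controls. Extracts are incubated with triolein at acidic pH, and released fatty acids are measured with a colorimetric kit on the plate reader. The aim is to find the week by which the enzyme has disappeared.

The colour in each well comes from fatty acids released by all the acid lipases present. LAL contributes fully only when the droplets carry negatively charged phospholipids, which the others do not require. With phosphatidylcholine (PC) as sole emulsifier, the time course could stay flat while LAL vanishes.

1. Sonicate 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar) in 100 mM sodium acetate, pH 4.5. This matters most, because phosphatidylinositol supplies the charge.
2. Add 5% fatty-acid-free albumin to bind the products, then incubate with an equal volume of extract (50 µg protein) for one hour at 37 °C. Match detergent across weeks, since Triton X-100 depresses rates.
3. Pair vehicle wells with wells containing 20 µM Lalistat 2, a LAL inhibitor. Plot vehicle minus Lalistat against time, because other lipases keep the total above zero. List the remainder separately in absolute units.
4. Before running every week, compare this emulsion with PC alone on control and final-week extracts. The degree of masking is uncertain in inducible models, but phosphatidylinositol should widen the gap.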